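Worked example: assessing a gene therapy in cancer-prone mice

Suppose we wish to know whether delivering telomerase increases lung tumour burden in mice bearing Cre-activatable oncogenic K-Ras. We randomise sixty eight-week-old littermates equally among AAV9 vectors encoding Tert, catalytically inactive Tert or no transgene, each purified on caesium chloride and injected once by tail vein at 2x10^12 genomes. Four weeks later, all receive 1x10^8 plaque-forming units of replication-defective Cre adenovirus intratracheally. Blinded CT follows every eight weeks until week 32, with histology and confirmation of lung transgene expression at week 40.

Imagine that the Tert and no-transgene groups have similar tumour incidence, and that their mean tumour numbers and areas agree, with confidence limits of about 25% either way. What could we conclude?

I would first ask whether the vectors do anything besides deliver their genes. Capsid, vector DNA or residual endotoxin could inflame the lung and alter Cre delivery, and residual caesium could be toxic. However, normal dialysis removes the caesium, the acute response should subside well within four weeks, and AAV antibodies do not neutralise adenovirus. To hide a real effect, a contaminant would have to differ between preparations enough to cancel it, which is unlikely. The inactive Tert arm provides a further check.

The adenovirus also deserves a thought, since adenovirus is a helper for AAV. Here it is replication-defective and the AAV vectors lack rep and cap, so meaningful amplification is not expected. Any inflammation it causes is shared by all groups.

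The more substantial limit is that AAV reaches only some lung cells, and its episomes are diluted as tumour cells divide. Expression at week 40 may therefore come mostly from normal tissue. That would matter greatly if you claimed that sustained telomerase expression within tumours is harmless. Your question concerns delivering the therapy, though, and partial, waning exposure is part of that treatment.

You could conclude that this dose of AAV9-Tert, given four weeks before K-Ras activation, did not detectably increase lung tumour burden over 40 weeks, and that increases in mean number or area beyond about 25% are unlikely. Smaller effects remain possible, and the result does not cover established tumours, repeated dosing, or humans, whose telomeres are much shorter.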